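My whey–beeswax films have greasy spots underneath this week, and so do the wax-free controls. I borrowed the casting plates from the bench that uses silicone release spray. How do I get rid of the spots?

The likeliest cause is silicone on the borrowed plates. Your wax-free controls have the spots too, which clears the beeswax, and release spray transfers readily to the underside of a film.

The easiest fix is to recast on your own plates or new polystyrene Petri dishes, well away from that bench, since the mist travels. Pour some of the same solution onto one borrowed plate as well. If only that film is spotted, you have your answer.

If you have to keep using the borrowed plates, ordinary washing or ethanol probably won't be enough. For glass, steel or PTFE, wipe with heptane in a fume hood, using a fresh tissue for each pass, then scrub with hot alkaline lab detergent and rinse with deionized water. Water should drain from clean glass in an unbroken sheet, so repeat wherever it beads. That test won't work on PTFE or other plastics, and cheap plastic plates are best replaced.

If films on new plates are spotted too, clean any shared spreaders, beakers and drying racks, then make a fresh solution and check the glycerol amount, since an excess can sweat out and feel greasy.

Remake the spotted films if they're meant for permeability, contact angle or sealing tests, because solvents that remove silicone also attack the wax.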